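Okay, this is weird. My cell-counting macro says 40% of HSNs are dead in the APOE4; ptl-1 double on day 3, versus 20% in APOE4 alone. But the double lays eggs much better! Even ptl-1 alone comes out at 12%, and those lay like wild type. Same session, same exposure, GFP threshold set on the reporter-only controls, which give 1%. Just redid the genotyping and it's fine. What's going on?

My best bet is that your macro is calling dim HSNs dead. APOE4 and ptl-1 deletion each dim the reporter, so the double could fall below a threshold set on bright controls even while its neurons work better. The deletion also makes somas look larger, so a size or shape filter may reject them.

You can check today with the existing images. Blind the filenames, turn up the contrast and inspect every "dead" call, mixed with some live ones. Look for a smooth soma near the vulva with an intact process. Then plot background-subtracted soma intensity by genotype. A distribution sliding across your cutoff suggests a threshold problem. If NSM or ADF are dimmer too, the effect is reporter-wide, possibly from transgene silencing. Either way, rescore by eye or detect cells against local background, and report brightness separately.

Also score the axon's path from soma to vulva, which tends to track laying better than soma size or brightness. Normally it runs anteriorly then turns ventrally, or runs directly ventrally. Count extra right-angle turns, 45° stretches and hooks as abnormal, even if continuous. Score blebbing, beading and missing processes or cells separately, since these can also track dysfunction by day 3, though not consistently. Internal larvae may distort HSNs, so next time sterilize all imaging groups with FUdR from mid-to-late L4, and check both scores against bagging in unsterilized siblings.

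The cells could also be outside the search area or focal range. HSNs migrate from the tail, so look posteriorly, and check that the stacks include the far-side cell. Scoring late L4s and day 1 adults will show whether defects were there from the start.

Confirm apparent loss by DIC or an independent HSN marker, since anti-serotonin staining can fade along with a tph-1 reporter. Real loss could coexist with good laying because one HSN is largely sufficient, or because ptl-1 loss helps downstream. Compare laying in individual worms with zero, one or two HSNs. Doubles that lay well with none would indicate a bypass.

For now, I'd trust the egg laying and hold off on all the death percentages, including the 20% for APOE4 alone, though some of that loss may be real.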